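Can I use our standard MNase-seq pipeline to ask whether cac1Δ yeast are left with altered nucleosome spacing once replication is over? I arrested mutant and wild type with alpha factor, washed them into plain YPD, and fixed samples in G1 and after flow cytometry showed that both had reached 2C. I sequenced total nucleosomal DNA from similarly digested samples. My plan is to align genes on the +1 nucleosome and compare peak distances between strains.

Yes, the standard analysis suits this experiment.

Comparisons with cac1Δ can go wrong when cells are released into EdU to tag new DNA. At 50 μM, the mutant can suffer checkpoint activation and a badly impaired S phase while wild type carries on. That is why time courses of nascent chromatin in this pair are better done with a heavy-to-light isotope shift and CsCl separation.

Your cells went into plain YPD, so there was no analogue to cause that stress. You also have no need to separate replicated from unreplicated DNA, since your later samples have essentially finished replication. Gradients would add days without helping answer your question.

Go ahead and align on the +1 nucleosome, measure the downstream peak distances in each biological replicate, and compare the G1-to-2C change between strains. Confirm any shift with dinucleosome lengths if your libraries retained them. Describe the result as spacing after replication. The widening just behind forks in cac1Δ largely recovers, so a small difference at 2C would not rule out a transient defect earlier.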